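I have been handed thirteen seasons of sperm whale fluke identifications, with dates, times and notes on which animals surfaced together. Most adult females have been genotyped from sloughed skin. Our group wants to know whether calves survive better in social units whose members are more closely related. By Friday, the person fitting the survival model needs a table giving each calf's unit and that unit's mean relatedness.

Both columns depend on where I draw the units. I would normally join whales identified within two hours of each other in at least two years, but those links never expire. Two families that gradually joined would appear as one for all thirteen seasons, and their early calves would get a diluted relatedness value. Looking for a single bridging link won't protect me, because such families can have many links. I need to see each year before fixing the list.

First I'll make provisional units with the usual rule, ignoring genotypes. For each unit and well-observed year, I'll calculate half-weight indices, 2x/(a+b). Here x counts days a pair shared a coordinated surface cluster, within about 40 metres, and a and b count days each was identified. I'll divide each yearly network by eigenvector-based modularity, reading values above roughly 0.3 as suggesting subdivision. Whales with absolute eigenvector values below 0.1 get marked uncertain.

Then comes the table that matters most: days the subsets spent together and apart, by year. A sustained climb to near-constant company means I keep the original units and date their merger. Mere fluctuation means one unit with labelled modules.

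Only then will I test relatedness against membership by matrix permutation. Where all adult females are genotyped, I'll also test it against association, measured as periods in one cluster divided by periods with both whales identified. I'll use two-hour and daily periods, treat zero denominators as missing, and drop only pairs of mothers and their dependent calves. Small units will have little power. I'll compare modules with genetic mother-offspring clusters and repeat any between-unit test without merging pairs.

The evidence for this approach is thin, and no validated cutoff defines a merger, so I'll send pooled and split tables and ask for both fits. I'll also flag sparse years, which cannot demonstrate cohesion.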